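How can infected plants test negative for a virus? Small RNA sequencing detects fragments made by the plant's silencing defences, so it needs a host response as well as an infection. A pool of mostly infected plants can appear clean, possibly because silencing is weak in persistent infections.

Screening T cells by their multiplication against a tumour likewise misses some that can kill it, perhaps because division requires stimulation that the tumour scarcely provides. In each case, the thing sought must clear a second hurdle to be counted.

**A worked case**

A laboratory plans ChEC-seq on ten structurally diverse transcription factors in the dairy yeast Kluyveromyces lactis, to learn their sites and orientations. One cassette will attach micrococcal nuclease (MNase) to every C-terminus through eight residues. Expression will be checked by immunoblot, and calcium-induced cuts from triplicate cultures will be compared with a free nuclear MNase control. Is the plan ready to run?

Every candidate must accomplish something besides binding, and those that cannot will be scored with the true negatives. Just as the plant must process viral RNA and the T cell must divide, the factor must place its nuclease on DNA. A survey of diverse proteins could thus lose whole binding maps.

In Saccharomyces cerevisiae, trimming the linker from about 33 residues to eight can stop cleavage, probably where the terminus lies far from DNA, and need not refine the cuts or disclose orientation. For the dairy yeast, this is grounds for a check.

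Revise the cassette to about 33 residues, with 3×FLAG between factor and nuclease, and pilot it at known sites. Use the short version only beside the long one, protein by protein. Pursue one-sided cutting through the choice of terminus. Take sites and orientation from a digestion of about 30 seconds, and verify independently any late peaks lacking good motifs.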